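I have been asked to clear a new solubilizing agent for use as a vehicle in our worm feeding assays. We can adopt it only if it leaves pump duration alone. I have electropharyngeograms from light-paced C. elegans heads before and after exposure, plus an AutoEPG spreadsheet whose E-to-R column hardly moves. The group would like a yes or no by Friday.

A yes would be a claim about the whole pump, and this column stops when the corpus repolarizes. The terminal bulb repolarizes later, at the small r spike. If our vehicle kept the bulb contracted, I could approve it without ever noticing. The L-type blocker nemadipine-A is my warning here, since it can stretch paced wild-type pumps while E-to-R looks steady.

So I need the raw traces, with their labels hidden. Between each R and the next pump I will look for a small repeating deflection pointing the same way as R, and mark it by hand. My duration will be t(r) − t(E), averaged within each head and compared with a paired, two-sided test. Doubtful spikes stay blank, with no borrowing from R, and I will list the fraction I could score under each condition.

The precedent is just one drug, and other labs' findings vary. I should check our own case by filming paced worms and timing the grinder from its first motion to its farthest point. For now, I can vouch only for corpus timing.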